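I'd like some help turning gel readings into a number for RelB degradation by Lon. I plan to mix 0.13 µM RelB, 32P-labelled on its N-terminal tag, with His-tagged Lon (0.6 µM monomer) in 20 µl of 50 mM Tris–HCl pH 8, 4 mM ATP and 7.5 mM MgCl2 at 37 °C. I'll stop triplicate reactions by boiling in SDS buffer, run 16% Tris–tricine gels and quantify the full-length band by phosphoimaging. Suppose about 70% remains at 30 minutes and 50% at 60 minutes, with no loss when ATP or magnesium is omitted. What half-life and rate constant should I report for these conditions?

Let's put the numbers on a log scale. From 70% at 30 minutes we get −ln(0.70)/30, or 0.0119 per minute. From 50% at 60 minutes we get 0.0116 per minute. One exponential describes both.

We're comparing late samples with time zero, so what else changes meanwhile? Lon hydrolyses ATP, and the resulting ADP inhibits it. The controls lacking ATP or magnesium can't cancel that, because they never turn over. At a rough 10–50 ATP per monomer per minute, 0.6 µM Lon uses 0.4–1.8 mM in an hour, leaving ATP well above the concentration needed. ADP could still matter, but substantial progressive inhibition would make the second half-hour slower than the first. We lose 30% in the first and 29% of the remainder in the second, so there is no sign of it.

Could the band fade for another reason, such as a contaminating phosphatase or sticking to the tube? To matter, that loss would have to be sizeable and require both ATP and magnesium, since those controls are stable. Lon proteolysis is much the likelier explanation. Every lane carries the same label, so exposing them together cancels radioactive decay and detection efficiency.

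We should report a half-life of about 60 minutes and an apparent first-order rate constant of about 0.012 per minute (1.9 × 10⁻⁴ per second), with uncertainty from fitting the triplicates. These describe loss of full-length tagged RelB at 0.13 µM with 0.6 µM Lon monomer, at 37 °C in the stated buffer.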